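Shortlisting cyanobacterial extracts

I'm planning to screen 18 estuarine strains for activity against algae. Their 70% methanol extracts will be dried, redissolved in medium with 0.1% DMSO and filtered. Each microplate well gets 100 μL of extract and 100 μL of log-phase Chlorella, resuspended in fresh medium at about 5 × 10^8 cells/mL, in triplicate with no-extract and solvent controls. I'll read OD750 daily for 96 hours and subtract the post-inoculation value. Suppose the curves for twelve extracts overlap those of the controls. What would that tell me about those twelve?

Let's start with what is in a well. Mixing equal volumes leaves us with 2.5 × 10^8 Chlorella cells/mL. As a rough conversion, an OD750 of 1 over a centimetre corresponds to a few times 10^7 cells/mL, so even with the shorter path through 200 μL we start at a nominal OD of about 4 to 8. The wells will be dark green on day zero.

Now we ask whether the controls can grow, since inhibition only shows as growth that fails to happen. This density is around or above where ordinary batch cultures stop. Fresh medium and log-phase cells help briefly, but the cells will shade each other heavily and quickly exhaust the available carbon dioxide. We should expect little increase, so an extract that completely blocked division could look like the control. We are also sharing the extract among hundreds of times more cells than usual, which can weaken compounds that bind to cells.

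Could we still see small changes? Mild nonlinearity between OD and cell number would only compress differences, but here we are far beyond the linear range and probably near the reader's ceiling. Subtracting the starting value cannot recover that information. Even killing could be missed, because dead Chlorella keep their walls and go on scattering light.

So the overlap would tell us almost nothing about those twelve, and we shouldn't drop them as inactive. Most likely we would be comparing nearly flat curves from overloaded wells. We should check whether 10^8 is a slip in the protocol, then start at roughly 10^5 to 10^6 cells/mL, confirm that controls grow severalfold within the reader's linear range, and include a known algicide and cell-free extract blanks. Overlap under those conditions would mean no detectable activity against this Chlorella at the dose tested.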